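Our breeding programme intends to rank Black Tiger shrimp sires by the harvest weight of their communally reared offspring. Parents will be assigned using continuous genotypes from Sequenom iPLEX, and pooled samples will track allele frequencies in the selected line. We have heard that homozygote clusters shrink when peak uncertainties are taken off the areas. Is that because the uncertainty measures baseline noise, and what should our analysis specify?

Rationale. Subtraction can shrink homozygote clusters considerably while heterozygotes hardly move. Removal of baseline noise at the absent allele is a possible explanation only. Weak real peaks might also be lost, so tighter clusters do not establish better parentage.

Processing. For all samples, we will deduct each uncertainty from its area to obtain x for allele A and y for B. We will exclude assays with x + y below 3, zero remaining negatives and compute p = atan2(y, x)/(π/2) in radians. Called individuals will supply each SNP's class means and standard deviations.

Pools. We will interpolate frequencies between the AA, AB and BB means, assigned 0, 0.5 and 1, clamping beyond them. Adjusting for heterozygotes alone would miss homozygotes that remain far from the endpoints.

Ranking. We will evaluate the three normal densities at p and normalise them into genotype probabilities. This model can penalise one conflicting SNP about ten times as heavily in log-likelihood as discrete calls with 1% error. The two often choose different parents, and which is more accurate is unknown. We will therefore run both, leave disagreements unresolved and rank sires on agreed offspring.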